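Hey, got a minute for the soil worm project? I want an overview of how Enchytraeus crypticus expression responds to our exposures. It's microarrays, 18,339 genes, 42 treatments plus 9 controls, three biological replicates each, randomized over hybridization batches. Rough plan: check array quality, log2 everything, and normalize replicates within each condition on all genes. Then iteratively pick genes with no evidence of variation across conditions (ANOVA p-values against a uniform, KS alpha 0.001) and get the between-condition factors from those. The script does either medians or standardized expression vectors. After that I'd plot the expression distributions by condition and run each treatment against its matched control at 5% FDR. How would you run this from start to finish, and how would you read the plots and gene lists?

Ordinary median or quantile normalization across all arrays assumes that most genes don't change, or that changes balance. That's reasonable among replicates, but it could erase a broad response to an exposure, so your two stages make sense.

Could the reference genes look stable just because three replicates give little power? Some weak responders will slip in, but to distort a factor they would have to be numerous and move together. Your ANOVA draws on 153 arrays, with 102 residual degrees of freedom, so strong responders should drop out. Randomization also keeps hybridization batches from systematically tracking treatment. I'd keep the plan.

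Start with array images, background, saturation and replicate correlations, removing only clear technical failures. Take log2 values, normalize within conditions, and iterate until the reference set and factors settle. Then apply those factors to every gene. I'd use standardized vectors for the main analysis and medians as a quick comparison, expecting broad agreement. Fit the 42 matched contrasts in limma, including batch, and apply Benjamini-Hochberg at 5% to each.

In the plots, replicates should align closely, partly by construction, while conditions may sit at different levels. A treatment sitting below its control suggests widespread lower expression relative to the stable genes, so don't flatten it with another normalization. Likewise, lists may differ greatly in length and run mostly up or mostly down. On average, up to about 5% of the calls will be false, and a short list means few changes were detectable with three replicates.

For your overview, run it as planned, tabulate up and down counts with effect sizes, cluster treatments by log2 fold change, and test pathway enrichment against the genes you measured. Read long lists as broad responses, and genes moving together across exposures as candidates for shared mechanisms.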